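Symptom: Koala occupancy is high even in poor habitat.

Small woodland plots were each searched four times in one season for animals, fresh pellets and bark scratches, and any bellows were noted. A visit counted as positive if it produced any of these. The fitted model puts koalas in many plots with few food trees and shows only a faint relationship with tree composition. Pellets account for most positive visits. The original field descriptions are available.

Most people first drop the pellets. That discards the most productive evidence while keeping old scratches and bellows wrongly placed inside the plot. Modeling signs separately also does little if every record is still believed.

**Fix:** Regrade each observation under fixed rules. A koala clearly seen inside the plot is unambiguous, and moist, glossy, strongly scented koala pellets may qualify too. Other apparently fresh pellets, scratches and bellows are ambiguous. Score weathered sign and bellows not clearly inside as zero.

Build binary visit histories by sign and grade. Give each its own detection probability in occupied plots, p_s, and in empty plots, f_s:

y_s ~ Bernoulli(z·p_s + (1−z)·f_s)

Here z ~ Bernoulli(ψ), with logit(ψ) depending on food trees. Hold f at zero for unambiguous records, whose confirmed plots make the two rates distinguishable. Fit by MCMC.

**Check:** Run posterior predictive checks by sign, remembering that signs are assumed independent given occupancy. Compare the tree effect with all f set to zero. Confirmations must never be wrong, so also try a stricter pellet rule.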